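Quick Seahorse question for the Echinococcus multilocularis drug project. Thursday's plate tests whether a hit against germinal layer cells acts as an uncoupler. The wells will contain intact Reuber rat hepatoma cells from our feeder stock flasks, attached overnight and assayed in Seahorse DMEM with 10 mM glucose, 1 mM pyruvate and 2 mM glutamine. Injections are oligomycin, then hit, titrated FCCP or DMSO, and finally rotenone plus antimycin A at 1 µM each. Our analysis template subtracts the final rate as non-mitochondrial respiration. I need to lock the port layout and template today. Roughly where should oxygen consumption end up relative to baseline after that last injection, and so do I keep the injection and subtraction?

Start with which cells are actually consuming the oxygen. Echinococcus has unusual mitochondrial metabolism, including fumarate respiration, but these wells contain rat hepatoma cells. They have an ordinary mammalian respiratory chain, and being kept as feeder stock does not change that. Because they come from stock flasks, there is no reason to expect parasite material in the wells.

Next, ask whether electrons could get around the inhibitors. Rotenone blocks complex I and antimycin A blocks complex III. Glucose, pyruvate and glutamine all supply electrons upstream of complex III, including those entering through succinate, and rat cells have no alternative oxidase to bypass it. Both drugs enter intact cells readily, and 1 µM each is a normal effective concentration.

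Hepatoma cells may rely heavily on glycolysis, which can lower their starting oxygen consumption, but the respiration they do have remains sensitive to these drugs. Liver-derived cells also contain oxidases outside the mitochondria. Those leave a small residual rate, which is exactly what your subtraction is meant to remove.

Finally, consider the earlier injections. Oligomycin lowers oxygen consumption by stopping ATP synthase, and an uncoupler raises it again by letting protons leak back across the membrane. That rise still requires electron transport, so the final injection should abolish it, whether FCCP or your hit caused it. If the hit instead consumed oxygen through chemistry outside the chain, that consumption would tend to persist after the inhibitors. The last step therefore helps you interpret the hit, and your DMSO wells already provide the comparison.

Expect oxygen consumption to fall to roughly 10–30% of the starting baseline, at or below the oligomycin plateau. Keep the rotenone plus antimycin A injection and the subtraction, and lock the ports and template as planned. I am very confident of the large drop, though the exact residual percentage is an estimate.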